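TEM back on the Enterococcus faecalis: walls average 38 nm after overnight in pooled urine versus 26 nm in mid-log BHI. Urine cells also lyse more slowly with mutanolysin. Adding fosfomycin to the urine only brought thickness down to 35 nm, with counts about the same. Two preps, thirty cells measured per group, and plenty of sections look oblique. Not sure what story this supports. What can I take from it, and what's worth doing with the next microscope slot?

You have a suggestion that overnight urine cells have thicker, more mutanolysin-resistant walls, but you can't yet attribute it to urine. The comparison also sets stationary or starved cells against growing ones, and enterococcal walls can thicken when growth stops. Growth phase is my first bet.

Oblique sections inflate apparent thickness, so the 12 nm difference may change on remeasurement. Slower lysis independently supports an altered wall, but it has the same growth phase confound and could reflect O-acetylation or wall polymers rather than thickness.

I wouldn't interpret the 3 nm fosfomycin difference. With two preps, your effective sample size is two, and sectioning error could cover it. Unchanged counts also leave open whether the drug was acting, since cells that aren't dividing can keep building wall, and blocking that needn't kill them. A dose that works in broth may not give a full block in urine. If you return to fosfomycin, first confirm that it prevents peptidoglycan accumulation there, by wall dry weight from equal cell numbers or fluorescent D-amino acid incorporation. If it doesn't, adjust the dose or try an inhibitor of another step.

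Before the slot, do these cheaper checks:

- Remeasure the existing images blind, keeping only cells with a crisp membrane and wall outline. Take four or five measurements per cell away from septa, and compare medians for each prep.
- Run growth curves with viable counts in both media, then repeat the mutanolysin assay on exponential and stationary cells from each, washed and matched for density. If overnight BHI cells lyse as slowly as urine cells, growth phase probably explains much of it.

For the microscope, I'd use those same four conditions, with three independent cultures each, fixed and embedded together. Aim for about thirty properly sectioned cells per culture at one magnification. If space is tight, prioritise stationary BHI against stationary urine, and leave fosfomycin out.

Thicker walls in urine at matched phases would support a urine-associated response, though slower growth could still contribute. Similar thickening in both overnight cultures would point to ordinary stationary phase remodelling. If thickness evens out but the lysis difference persists, move on to muropeptide and O-acetylation analysis. Fix spare pellets from the lysis cultures now, so that both measurements come from the same cells.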